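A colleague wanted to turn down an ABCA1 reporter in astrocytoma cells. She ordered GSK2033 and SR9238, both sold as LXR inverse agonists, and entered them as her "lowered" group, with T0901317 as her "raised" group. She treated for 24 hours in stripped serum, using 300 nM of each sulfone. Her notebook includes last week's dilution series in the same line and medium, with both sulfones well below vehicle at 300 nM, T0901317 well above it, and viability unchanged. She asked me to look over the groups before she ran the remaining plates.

Her groups are right, and she can run the plates as planned.

Sorting LXR ligands goes wrong when a published label or a shared scaffold is the only evidence for the direction of their effect. Close relatives can favour different receptor-coregulator complexes. BE1218, for example, belongs to the same biphenyl sulfone family and has also been called an inverse agonist, yet it can partially activate an astrocytoma ABCA1 reporter. Adding it to a lowered group on reputation could put opposing effects into one average.

Here, the direction of every compound is already known. Last week's dilution series used her own cells, promoter and medium, and it covered her working concentration. Both sulfones lowered the signal without harming the cells, so the catalogue description and the observed behaviour agree. Another round of classification would not change the layout.

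She should keep vehicle and T0901317 on each plate, compare the groups as usual, and report that GSK2033 and SR9238 lowered the reporter under these conditions.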